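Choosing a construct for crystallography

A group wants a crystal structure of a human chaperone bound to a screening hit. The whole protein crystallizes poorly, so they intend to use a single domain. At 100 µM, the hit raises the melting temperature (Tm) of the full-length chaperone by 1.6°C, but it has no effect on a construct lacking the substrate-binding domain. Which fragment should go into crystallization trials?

The natural first move is to clone the substrate-binding domain. However, exposed hydrophobic surfaces bind many molecules weakly, so even a detergent can give a 1–2°C shift that vanishes with a domain. There may be no defined complex to crystallize.

Before cloning, melt every construct at about 7.5 µM with vehicle, hit, a known ligand, and 100 µM CHAPS detergent, matching buffer and DMSO. Subtract the vehicle Tm from each, using replicates to estimate error. If hit and detergent share a pattern, the melts cannot justify a fragment.

Next, require saturation by an independent technique. For surface plasmon resonance, dilute twofold from about 200 µM, if soluble, and fit response against concentration C using R = Rmax × C/(Kd + C). For one site, Rmax should not exceed the immobilized protein response times the hit-to-protein molecular weight ratio. Choose the domain only if saturation, stoichiometry, and truncation agree.

Evidence on detergent shifts is mixed, and they can be negative, so measure their direction and size on your own protein.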